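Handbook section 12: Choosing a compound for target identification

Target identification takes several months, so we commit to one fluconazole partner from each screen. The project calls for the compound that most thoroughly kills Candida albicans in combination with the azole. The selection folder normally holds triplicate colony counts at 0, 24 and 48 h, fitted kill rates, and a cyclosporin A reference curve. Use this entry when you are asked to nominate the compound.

These counts end at 48 h, yet fluconazole survivors can recover by 72 h, even with cyclosporin present.

1. Repeat through 72 h, plating washed cells on drug-free agar, because early ties can separate late.
2. Include apparently cleared cultures. Evidence on regrowth is limited, so check every compound.
3. Nominate by log₁₀(starting CFU) − log₁₀(72 h CFU), seeking at least three logs, because kill rates may reward a temporary effect.
4. Record undetectable counts as ties and retest at lower partner doses, since blank plates cannot be ordered.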